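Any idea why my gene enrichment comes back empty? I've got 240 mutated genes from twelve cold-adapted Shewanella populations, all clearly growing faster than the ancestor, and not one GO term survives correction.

Most likely, hitchhikers are diluting a few real targets, and a pooled list discards your best evidence, which is recurrence across populations.

1. Count mutations per population. If one or two mutators dominate, analyse them separately, and drop synonymous and ancestral variants throughout.
2. Check how many gene IDs mapped. If few did, annotate your own genome with eggNOG-mapper and use its annotated genes as the background.
3. Reduce the testing burden with KEGG pathways or GO slim, since small terms have little power.

Then rank genes by independent populations hit, testing against simulations that scatter each population's mutations by gene length. Genes hit in three or more are good candidates. If GO stays empty, report those, because faster growth doesn't require any category to be enriched.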